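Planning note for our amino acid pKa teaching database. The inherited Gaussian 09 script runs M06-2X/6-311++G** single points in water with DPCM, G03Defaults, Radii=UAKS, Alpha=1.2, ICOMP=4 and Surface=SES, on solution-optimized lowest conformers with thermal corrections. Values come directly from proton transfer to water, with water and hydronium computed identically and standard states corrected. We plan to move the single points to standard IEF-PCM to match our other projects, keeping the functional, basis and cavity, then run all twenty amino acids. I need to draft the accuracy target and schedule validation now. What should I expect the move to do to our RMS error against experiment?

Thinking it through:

Should a more modern solver lower the error? IEF-PCM handles electron density outside the cavity better than uncorrected DPCM. But your script already compensates for that charge through ICOMP=4. So I see no large defect for the move to cure.

Is the solver really the only thing changing? No. The explicit charge correction goes too. Dropping G03Defaults can also change how the surface charges are represented, even with the same radii and scaling. United atom radii are empirical, and their success depends on the electrostatic treatment used with them. Keeping the cavity doesn't guarantee keeping its calibration.

Would those shifts cancel? Conformers, thermal terms and standard states stay fixed, so they add nothing to the difference. Water and hydronium worry me more. Computing them identically doesn't make their errors equal. Hydronium is a tiny ion with a solvation energy near 100 kcal/mol in magnitude, and any shift in it enters every pKa. Ammonium deprotonation also turns a zwitterion and water into two separate ions. The anion is especially sensitive to escaped charge with diffuse functions. Nothing similar sits on the other side to cancel it.

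How much would matter? One pKa unit is only 1.36 kcal/mol. A change of a few percent in ionic solvation could therefore move values by several units. Your direct scheme has no fitted offset to absorb that.

If the inherited script agrees well with experiment, I expect the RMS error to rise, plausibly by a unit or several, mostly as systematic offsets by group type. I'm moderately sure of the direction and less sure of the size. Don't carry over the old accuracy target. Schedule a paired comparison on glycine, aspartate, lysine and cysteine before the full run, and set the target from that.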